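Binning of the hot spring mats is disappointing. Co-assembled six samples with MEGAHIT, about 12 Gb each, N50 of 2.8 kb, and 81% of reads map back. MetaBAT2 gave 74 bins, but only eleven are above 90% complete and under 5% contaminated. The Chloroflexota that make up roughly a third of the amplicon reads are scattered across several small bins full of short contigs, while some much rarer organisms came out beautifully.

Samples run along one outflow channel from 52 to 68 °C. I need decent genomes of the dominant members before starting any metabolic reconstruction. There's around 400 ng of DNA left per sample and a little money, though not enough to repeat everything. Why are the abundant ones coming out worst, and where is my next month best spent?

The likeliest cause is strain diversity. Abundant mat Chloroflexota often comprise closely related populations adapted to different temperatures, and co-assembly mixes them, breaking contigs wherever they differ. Rare, more uniform organisms escape this. Very high coverage can add to the trouble by piling up sequencing errors.

Spend the first week assembling each sample separately, with metaSPAdes if memory allows. Also assemble 5, 10 and 25% of the reads from the Chloroflexota-rich samples, aiming for roughly 30 to 60-fold target coverage. Improvement from separation points to strain mixing between sites, while further gains from subsampling implicate excess depth or minor variants.

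In week two, map all six samples to each assembly, bin with MetaBAT2 and SemiBin2, and combine with DAS Tool. Check with CheckM2, inspect the targets in anvi'o and choose representatives with dRep.

If they remain fragmented, put the money into one Nanopore flow cell on one or two samples where the targets are abundant and least variable. Get a quote and check fragment sizes now, as you want plenty above 5 to 10 kb. Your 400 ng is tight, so ask about low-input preparation, including PacBio HiFi. Assemble with metaFlye and polish with the matching short reads. More short-read depth is unlikely to help.

Should the DNA be too sheared, curated bins at 70 to 90% completeness will support reconstruction, provided you check missing pathways against the unbinned contigs.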